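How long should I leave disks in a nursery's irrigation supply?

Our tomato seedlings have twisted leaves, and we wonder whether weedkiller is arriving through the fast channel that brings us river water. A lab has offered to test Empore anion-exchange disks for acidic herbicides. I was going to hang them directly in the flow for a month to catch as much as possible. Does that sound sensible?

Pull them after one to four days and put in fresh ones, treating the results as detected or not detected. In rapid river water, bare disks can start deteriorating after about seven days, so a month could leave the lab with nothing workable. That timing is tentative, so test a spare before stretching it.

For average concentrations, ask for disks calibrated with a 0.2 µm polyethersulfone cover. Even those can get halfway to equilibrium in six days, so have the lab set the changeover interval from each herbicide's uptake curve.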